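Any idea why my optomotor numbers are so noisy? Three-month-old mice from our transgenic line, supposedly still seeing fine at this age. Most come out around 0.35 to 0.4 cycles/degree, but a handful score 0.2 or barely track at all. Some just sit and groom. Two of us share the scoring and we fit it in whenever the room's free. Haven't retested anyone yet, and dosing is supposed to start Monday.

Most likely it's the testing. Your 0.35 to 0.4 cycles/degree is normal, and a mouse that is grooming or ignoring the stimulus gives you a low score whatever it can see. Two scorers and changing times of day will add to that. Retest the low scorers before Monday, mixed with a few good ones and with identities hidden.

Use the same quiet slot on two separate days, ideally early in the light phase, and avoid cage-change days. Allow 30 minutes in the room and about five on the platform. Start with an easy grating, around 0.1 cycles/degree at full contrast and 12 degrees per second, then work upward. Only count trials when the mouse is still and alert. If it grooms, pause and give a light tap or briefly blank the screens. Stop after 10 to 15 minutes and try later, recording "not testable" if it never engages.

Both of you should independently score the same videos, agreeing that tracking means a smooth head movement with the grating. If you differ by more than about 0.03 to 0.05 cycles/degree, use one blinded scorer throughout. Record the two directions separately, since clockwise mainly tests the left eye and counterclockwise the right.

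Mice that come up to normal are fine to use. Any that stay low while alert may really see poorly, especially if it's always the same direction. Check for corneal scars, cataract or a small eye, then do OCT or ERG. Confirm the genotype and see whether they share parents, which could mean variable transgene expression or a stray background allele. Test for rd1 if the line has FVB, C3H or SJL ancestry, particularly in complete nontrackers.

Average the two retests as your baseline, apply one exclusion rule before assigning treatment, and balance groups by acuity, sex and litter. If you can't get repeatable baselines by Monday, delay dosing a few days, because you can't collect them afterwards.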